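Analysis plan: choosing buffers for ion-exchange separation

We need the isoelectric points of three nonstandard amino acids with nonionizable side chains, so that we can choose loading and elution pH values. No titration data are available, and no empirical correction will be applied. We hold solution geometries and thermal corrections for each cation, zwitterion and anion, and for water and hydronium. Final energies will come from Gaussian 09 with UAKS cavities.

Each isoelectric point averages two pKa values, so the upward bias typical of IEF-PCM would carry straight into our buffer choices. We will therefore use D-PCM, whose benefit depends on compensating for charge lying outside the cavity.

All species will receive `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` single points with `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Thermally corrected free energies for proton transfer to water (kcal/mol, 298 K, 1 M) will give pKa = ΔG/1.364 − 1.74. Errors of one to two units may remain, and validation is limited, so we will run alanine as a check and scout a range of buffers.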